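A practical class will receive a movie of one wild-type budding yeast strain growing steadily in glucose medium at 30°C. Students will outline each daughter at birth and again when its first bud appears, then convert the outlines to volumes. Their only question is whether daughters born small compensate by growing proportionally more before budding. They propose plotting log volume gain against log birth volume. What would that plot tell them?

Exponential growth gives ln(budding volume/birth volume) = kT, where k is specific growth rate and T is G1 duration. Without compensation, this gain is independent of ln(birth volume), giving slope zero. If all daughters bud at one volume, the slope is −1.

Comparing cultures with different k would call for size-matched minutes, because equally sized newborns keep nearly the same average T across media giving 86–124 minute doublings, and slower ones consequently gain less. Here, one strain grows in one medium. Draw the proposed plot and read a negative slope as compensation.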